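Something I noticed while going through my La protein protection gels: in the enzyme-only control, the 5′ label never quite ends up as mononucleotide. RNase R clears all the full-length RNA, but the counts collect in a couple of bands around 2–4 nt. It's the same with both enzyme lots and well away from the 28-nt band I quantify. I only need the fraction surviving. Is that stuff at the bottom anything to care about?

No, those are the normal end products of RNase R. It releases mononucleotides from the 3′ end until the remaining piece is too short to hold, so your 5′ label ends up in fragments of about 2–4 nt. Your control is showing complete digestion.

Keep dividing the background-subtracted 28-nt signal by the signal in an equally loaded no-enzyme lane, and leave the bottom bands out.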